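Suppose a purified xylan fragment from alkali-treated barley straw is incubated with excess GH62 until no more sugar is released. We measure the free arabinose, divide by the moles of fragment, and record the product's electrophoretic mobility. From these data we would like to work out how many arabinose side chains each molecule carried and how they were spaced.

Begin with what produces the signal. An arabinose is counted only if the enzyme can remove it. Among singly substituted xyloses, let I count uncapped arabinoses with bare neighbours, C count uncapped ones with arabinose or glucuronic acid on an adjacent xylose, and K count capped ones.

The true number is I + C + K.

Adjacent decorations can block GH62, possibly sterically, so even its final yield may be only about I. Reaching a plateau therefore does not establish complete debranching. GH51 can tolerate those neighbours and yields about I + C.

It follows that we should digest separate aliquots and subtract:

C ≈ GH51 yield − GH62 yield.

Neither yield includes K, so check whether the fully debranched product runs with the expected linear standard. Establish the actual spacing by tandem mass spectrometry or NMR.

The subtraction is only a guide, because its premise rests on limited qualitative evidence and varies between laboratories. Verify on known substrates that both enzymes remove isolated arabinose completely and that only GH51 removes adjacent ones.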